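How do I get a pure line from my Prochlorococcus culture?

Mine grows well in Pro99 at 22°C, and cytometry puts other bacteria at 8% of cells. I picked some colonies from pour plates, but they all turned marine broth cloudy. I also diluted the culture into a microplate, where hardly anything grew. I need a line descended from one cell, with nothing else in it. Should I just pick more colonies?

Contaminants probably swim through your agar, while dilution strips away bacterial support. Instead, embed live Alteromonas (100,000/mL) in 0.3% Pro99 agarose containing 1 mM sulfite and 6 mM bicarbonate. Overlay a 0.2 µm polyethersulfone filter, which passes chemicals but blocks cells. Immediately spot 10 µL drops at 125 Prochlorococcus/mL. **Dry them completely in a laminar flow hood**, because wet spots let contaminants spread.

Allow four to six weeks. Roughly 1.25 colonies per spot, with 29% empty, supports single-cell origin. Some strains fail, so verify picks with broth and SYBR staining.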